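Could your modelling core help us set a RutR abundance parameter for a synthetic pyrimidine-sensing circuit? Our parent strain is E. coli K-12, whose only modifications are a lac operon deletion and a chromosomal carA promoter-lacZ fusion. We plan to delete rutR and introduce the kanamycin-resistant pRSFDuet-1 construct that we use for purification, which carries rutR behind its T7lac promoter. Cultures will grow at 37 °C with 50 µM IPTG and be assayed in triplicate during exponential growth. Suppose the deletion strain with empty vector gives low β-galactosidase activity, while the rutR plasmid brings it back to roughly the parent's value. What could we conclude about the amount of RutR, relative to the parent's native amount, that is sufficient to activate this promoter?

The low activity with empty vector and its recovery with rutR would indicate that the plasmid supplies functional protein. Since both strains carry the same backbone, kanamycin and plasmid burden are unlikely explanations. The lac deletion removes native β-galactosidase, and although it also removes the permease, IPTG can enter without it.

The difficulty is how that protein gets made. A T7lac promoter needs T7 RNA polymerase, which a DE3 purification host provides but your K-12 strain, as described, does not. Any RutR would most likely come from host polymerase reading through or starting at cryptic promoters on the plasmid. The 50 µM IPTG therefore does not represent a known, modest induction. Dropping it to zero or raising it to 1 mM might change little, or might alter read-through somewhat by releasing LacI from the operator.

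It is tempting to conclude that a mere trace of RutR must suffice. However, pRSFDuet-1 has a very high copy number, and weak transcription from many copies, with a strong ribosome binding site, could match or exceed the output of one native regulator gene. Neither overexpression nor scarcity follows from the construct.

Nor does matching the parent's activity settle it. With very little RutR, output should rise with abundance, but once the carA site is mostly occupied, it should level off. If the parent is already on that plateau, a fraction of the native amount and ten times that amount could give the same reading. Triplicates tighten the activity estimate without locating you on the curve. Uracil also weakens RutR binding, so any estimate would apply only to your growth medium.

I would conclude only that an unknown amount of plasmid-derived RutR is sufficient, and leave the abundance parameter unfixed. The one measurement I would add is targeted mass spectrometry of RutR per cell in the parent and rescued strain, harvested under your assay conditions. That ratio would give you an amount known to suffice, which is an upper bound on the minimum needed. I am very confident that the reporter result alone cannot supply this number.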